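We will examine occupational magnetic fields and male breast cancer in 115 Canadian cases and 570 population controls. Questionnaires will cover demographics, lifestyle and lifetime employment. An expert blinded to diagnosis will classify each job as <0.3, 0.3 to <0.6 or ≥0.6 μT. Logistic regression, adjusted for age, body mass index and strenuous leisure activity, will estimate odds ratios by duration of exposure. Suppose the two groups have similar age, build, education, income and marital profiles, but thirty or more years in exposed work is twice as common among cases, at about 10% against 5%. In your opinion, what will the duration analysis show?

Logistic regression in a case-control study compares the odds of exposure among cases with those among controls, holding the listed covariates fixed. Adjustment moves the estimate appreciably only when a covariate is related to both exposure and disease. Blinded rating keeps knowledge of the diagnosis from influencing the exposure assigned to each job.

Socioeconomic status is absent from the model, and it certainly influences the work men do. To create a twofold association or hide a substantial one, however, it would also need a strong relationship with breast cancer in this population. That should appear as a difference between cases and controls, yet their education, income and marital profiles are similar. Adding these variables is therefore unlikely to change much. The similarity in age and build likewise suggests that the adjusted estimate will stay near the crude one.

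The stated proportions give an odds ratio of (10/90)/(5/95), or about 2.1, for thirty or more years against everyone else. The figure against never-exposed men will be similar if shorter exposures are about equally common in both groups. It rests on roughly 12 cases and 29 controls, giving an approximate 95% confidence interval of 1.0 to 4.3.

I expect the analysis to show roughly doubled odds of breast cancer in men with thirty or more years of exposed work, with a wide interval and borderline statistical significance.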